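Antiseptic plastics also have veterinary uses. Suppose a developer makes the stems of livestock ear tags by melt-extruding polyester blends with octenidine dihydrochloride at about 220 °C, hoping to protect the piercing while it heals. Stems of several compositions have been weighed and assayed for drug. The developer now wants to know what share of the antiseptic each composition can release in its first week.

The test medium must suit the drug as it leaves the extruder. Although the purchased salt dissolves in water, this much heat can make it sparingly soluble without destroying its activity. In water, a blend capable of releasing most of its load may then look just like one that retains it.

Begin by exposing drug powder to the extrusion temperature for the same residence time. Measure its solubility, S, at 37 °C in 2 wt% Tween 20. For a stem containing a drug mass M, use a volume V of at least 3M/S, which provides sink conditions.

Shake the stems at 37 °C, replacing each sample of volume v with warm medium. Measure concentrations at 280 nm using matched standards and drug-free stems as blanks. The fraction released is (CₙV + vΣCᵢ)/M, where Cₙ is the latest concentration and the sum covers earlier ones. Extract the spent stems to account for the remainder.

Include water and simulated wound fluid in parallel, as surfactant probably overestimates what reaches the ear and may also wet the plastic. This approach rests on little evidence, so confirm it for a new process by comparing solubility before and after heating.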